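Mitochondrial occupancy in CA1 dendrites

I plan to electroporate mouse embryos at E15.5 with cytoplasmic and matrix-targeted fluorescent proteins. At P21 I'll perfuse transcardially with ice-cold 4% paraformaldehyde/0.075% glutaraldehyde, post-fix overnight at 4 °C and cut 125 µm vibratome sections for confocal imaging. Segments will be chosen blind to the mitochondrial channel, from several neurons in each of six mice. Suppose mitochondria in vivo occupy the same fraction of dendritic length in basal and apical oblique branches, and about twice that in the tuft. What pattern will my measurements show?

I'll follow the mitochondrial signal from labelling to the final fraction. Electroporation at E15.5 labels CA1 pyramidal neurons, and by P21 the matrix protein has had weeks to reach mitochondria throughout the arbor. The cytoplasmic fill independently supplies dendritic length, so a dimmer tuft should not matter while its mitochondria remain detectable.

Fixation is where length could be lost. Hypoxia and slow formaldehyde fixation can make mitochondria fragment and round up, shortening their footprint. To erase a twofold difference, though, tuft mitochondria would have to lose half their length while the others stayed intact. Direct perfusion with cold fixative containing glutaraldehyde cross-links quickly and guards against this, so I expect little distortion. The matrix protein is fixed in place, and this little glutaraldehyde should add only modest autofluorescence.

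Sectioning cuts off some branches, but it removes dendrite and mitochondria together, and uniform shrinkage cancels in the fraction. At imaging, blur adds roughly 0.2–0.3 µm to each mitochondrion's apparent length and can close small gaps. That inflates short mitochondria proportionally more, perhaps by 10–25% for lengths of 1–2 µm. If the basal and oblique ones are shorter, the ratio could compress somewhat, but nowhere near enough to hide a doubling. Choosing segments blind to that channel keeps me from favouring crowded ones.

I expect to recover the in vivo pattern, with similar occupancy in basal and apical oblique branches and roughly twice as much in the tuft.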